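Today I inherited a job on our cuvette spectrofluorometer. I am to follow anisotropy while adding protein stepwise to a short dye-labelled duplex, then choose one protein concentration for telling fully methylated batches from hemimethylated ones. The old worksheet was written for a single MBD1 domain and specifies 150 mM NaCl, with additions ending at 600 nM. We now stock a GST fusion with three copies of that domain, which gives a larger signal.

The change from one domain to three means that I cannot simply reuse the buffer. Extra domains probably grip the charged backbone more strongly, and at 150 mM NaCl I should expect large but nearly identical responses from both duplexes. That is a property of the binding, so a cuvette will show it just as a plate would.

My first candidate is 400 mM NaCl with 1.5 µM fusion, well beyond the worksheet's last addition. Since findings elsewhere are inconsistent, I will test it on our DNA.

I will titrate each duplex, at 20 nM, to several micromolar protein in 150, 300 and 400 mM NaCl. A concentrated stock in matching buffer will limit dilution and hold the salt steady. After fitting both constants, I want a high Kweak/Ktight with the fully methylated curve still nearing its plateau. I will fix the protein near √(Kweak × Ktight), equilibrate known blends for 10–15 minutes, and check that anisotropy tracks composition linearly. Then I will rewrite the worksheet.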